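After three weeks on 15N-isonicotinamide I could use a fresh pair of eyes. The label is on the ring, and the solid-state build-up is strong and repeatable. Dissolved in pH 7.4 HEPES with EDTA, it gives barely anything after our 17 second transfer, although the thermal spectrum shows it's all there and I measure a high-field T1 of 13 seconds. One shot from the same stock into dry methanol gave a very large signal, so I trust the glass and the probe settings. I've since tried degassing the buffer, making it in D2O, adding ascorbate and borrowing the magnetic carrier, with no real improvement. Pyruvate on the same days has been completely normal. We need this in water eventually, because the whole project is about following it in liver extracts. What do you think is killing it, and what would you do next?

My best bet is fast relaxation at low field, probably driven by proton exchange at the ring nitrogen. Even a tiny protonated fraction at pH 7.4 can modulate the nitrogen's coupling and shift enough to drain polarization in transit, while the high-field T1 looks respectable. Your 13 seconds predicts that about 27% should survive, so something much faster is happening on the way. Exchange also fits the methanol result, and D2O, degassing and ascorbate wouldn't stop it. A carrier may simply be too weak.

Next I'd dissolve in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13, leave out the HEPES, and run a pH 7.4 shot the same day with identical timing. Measure the pH of what arrives, aiming for 12 to 13. Go that high because the lifetime of the closely related nicotinamide keeps improving far above its pKa, and skip D2O, which can shorten it in base. Results vary between labs and your isomer may differ, so also try pH 9 and 11 and choose by surviving signal. Keep base out of the stock and the time in hot base short, and check afterwards for hydrolysis to isonicotinate.

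If that restores the signal, transfer alkaline and neutralize inside the magnet, since even a few seconds at neutral pH in the stray field can cost most of it. Have the extract waiting in the tube with enough buffer, perhaps 100 mM, and inject through a line, mixing thoroughly with pre-titrated acid just upstream. Titrate the volumes beforehand so that the mixture lands at 7.4 without alkali damaging the enzymes.

If base doesn't help, the next suspect is relaxation by the radical or trace metals, although EDTA and ascorbate make that less likely. Remove the radical by filtration or a short cartridge, as its type allows, and try Chelex-treated water. Should you need a neutral transfer, concentrated urea or unlabelled nicotinamide can slow this kind of relaxation, but either could disturb your enzymes. The fallback is to transfer in a little methanol and dilute into the extract in the bore, with a solvent control.

Even once it's fixed, you'll have only about 40 seconds of signal, so shorten the transfer if you can and start acquiring before injection. It's also worth checking by ordinary proton NMR that the extract makes appreciable product that quickly.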